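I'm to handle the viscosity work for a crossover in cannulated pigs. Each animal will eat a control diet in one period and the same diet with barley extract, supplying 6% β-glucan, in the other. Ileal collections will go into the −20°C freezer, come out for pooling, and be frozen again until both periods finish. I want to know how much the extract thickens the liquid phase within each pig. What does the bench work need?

Those two thaws catch my eye. Pig ileal supernatant handled this way shows little or no thickening from barley extract, and using each pig as its own control won't change that. Once both diets' supernatants are heated, though, the extract gives several times to nearly a hundred times the control viscosity.

So I'll read every supernatant, give it 10 minutes at 80°C, cool it and reread it. Controls roughly double too, so each pig's heated extract value goes against its heated control. Which reading better represents the gut is unsettled, and I'll report both.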